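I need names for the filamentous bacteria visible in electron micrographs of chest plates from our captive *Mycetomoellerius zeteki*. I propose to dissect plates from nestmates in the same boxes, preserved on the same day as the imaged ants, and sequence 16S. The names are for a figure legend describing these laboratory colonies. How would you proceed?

Sequence plates from those same captive colonies, just as you propose. Field workers become necessary when the claim concerns natural associations, because captive *M. zeteki* can carry plate bacteria that wild ones lack. Your legend describes the laboratory ants themselves, and wild samples might miss the very organisms you photographed.

Choose nestmates of similar age, keep gut contents off the plates, and extract directly with blanks alongside. Go ahead and list the dominant Actinobacteria as the likely identities of the filaments in those colonies.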